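Can a dead cell still answer a question about its life? Symbiotic algae from corals apparently can. After preservation in formalin, those that were living reportedly stay brown in trypan blue, while those that had already died turn blue. Why the distinction persists is unexplained.

Fly brains offer another example. Their engineered fluorescent sensors for lactate and pyruvate continue to show relative resting differences after a short, cold fixation, possibly because sensor conformation is retained. The mechanisms may differ, but in each case a readout survives the step expected to abolish it.

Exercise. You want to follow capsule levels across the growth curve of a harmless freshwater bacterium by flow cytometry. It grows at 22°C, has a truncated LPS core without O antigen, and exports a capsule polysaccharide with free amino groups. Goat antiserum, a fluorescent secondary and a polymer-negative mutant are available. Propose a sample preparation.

Solution. A target that can react with a preservative invites us to work on living material, yet reacting need not mean becoming undetectable. The antibody sites here may persist as the dye barrier and sensor signal do. There is also a difference that dictates timing. In a comparable deep-rough strain, live staining is weak and unreliable, probably because handling removes capsule that formaldehyde would cross-link. Such losses here could hide a rise during growth, though evidence from one polymer only justifies a pilot.

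Fix before the first wash, because fixing after staining cannot restore lost material. Pellet gently, resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin, and agitate overnight at room temperature. Wash, then stain. Test live and fixed portions of several cultures, each with the mutant and an unrelated serum. Shorten fixation if it lowers the signal, and use it throughout the growth curve if it gives stronger, steadier staining with negative controls.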